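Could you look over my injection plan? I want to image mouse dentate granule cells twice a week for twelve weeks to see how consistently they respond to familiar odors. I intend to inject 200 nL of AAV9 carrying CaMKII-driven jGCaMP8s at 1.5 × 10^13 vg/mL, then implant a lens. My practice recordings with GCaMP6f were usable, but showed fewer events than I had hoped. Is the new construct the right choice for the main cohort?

Your fluorescence comes from a calcium-binding protein made inside the cells that restrain hippocampal excitation. At your dose, jGCaMP8s can cause generalized, sometimes fatal seizures. They typically cluster 6–8 weeks after injection, perhaps sooner with an implant, and brief sessions can miss them.

Stay with GCaMP6f, which almost never does this at comparable doses. That advantage outweighs the extra events. Run a twelve-week dilution series with lenses and select the lowest dose you can image. The evidence remains preliminary, so monitor these mice and GFP controls weekly with 24–48 hours of EEG, EMG and video.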